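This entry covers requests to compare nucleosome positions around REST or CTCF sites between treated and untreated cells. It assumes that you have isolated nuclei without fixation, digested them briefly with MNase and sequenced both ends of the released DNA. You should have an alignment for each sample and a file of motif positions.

Build flanking profiles from 162–188 bp fragments.

1. Exclude shorter reads, including 147 bp, because bound sites can yield nearly nucleosome-sized pieces that standard windows may miscount as nucleosomes.
2. Track 122–137 bp independently, since it carries the central signal.
3. Check both ranges on a length-versus-position plot of your most strongly bound sample, because results vary between labs.
4. Obtain factor ChIP for each condition and H3 ChIP at two digestion strengths before assigning identity or claiming factor loss. Central fragments at CTCF sites may include fragile nucleosomes, whose H3 signal falls with heavier digestion.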